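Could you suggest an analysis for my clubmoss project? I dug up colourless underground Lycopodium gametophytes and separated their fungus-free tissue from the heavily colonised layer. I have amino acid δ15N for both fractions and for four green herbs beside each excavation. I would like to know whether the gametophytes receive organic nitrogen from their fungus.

Take glutamic acid (Glu) and phenylalanine (Phe) one at a time. From each fungus-free value, subtract the neighbouring herbs' mean and, separately, the colonised layer's value, your rough fungal proxy. Uptake is supported if both amino acids clearly exceed the herbs and Phe gains more than Glu over the proxy.

Avoid judging by Glu minus Phe. Plants living on fungi can raise Phe by some 10–20‰ with little change in Glu, making that difference resemble an autotroph's. The evidence is thin and may not extend to clubmosses, so confirm with a tracer.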